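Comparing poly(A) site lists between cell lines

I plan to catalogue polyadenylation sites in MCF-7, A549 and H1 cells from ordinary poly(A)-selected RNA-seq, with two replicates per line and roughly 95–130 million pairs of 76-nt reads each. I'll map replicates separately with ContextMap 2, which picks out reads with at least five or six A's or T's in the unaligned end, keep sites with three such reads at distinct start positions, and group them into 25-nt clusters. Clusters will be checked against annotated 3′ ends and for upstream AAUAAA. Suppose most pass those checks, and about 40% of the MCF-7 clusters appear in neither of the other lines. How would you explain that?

The obvious reading is that MCF-7 uses many polyadenylation sites of its own. However, only a tiny fraction of ordinary RNA-seq reads span a tail junction, because coverage falls at transcript ends. Even with 100 million pairs, many real sites will hover around the three-read threshold, passing in one library and failing in another. Annotation and AAUAAA support the sites you found, but say nothing about absences.

Check how often MCF-7 sites fail to recur between replicates, and look for subthreshold reads in the other lines. Incomplete sampling, compounded by differences in gene expression, probably explains much of the 40%, so it cannot be read as cell-specific site choice.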